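Why might extra detector make a test strip fainter? When the same antibody both labels and captures a target, the gold-labelled copies arrive first and probably cover the sites needed for capture. The target then flows past the line. Antibodies against separate sites avoid this contest.

In general, binding sites taken by one party are denied to another.

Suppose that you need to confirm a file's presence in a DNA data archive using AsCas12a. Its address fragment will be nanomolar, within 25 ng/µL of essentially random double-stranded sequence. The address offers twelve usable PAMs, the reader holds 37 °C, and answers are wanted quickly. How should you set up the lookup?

Here the contested site is on the enzyme. Archive sequences with a PAM and matching seed occupy it, as detector occupies the strip's target, so a present file may be scored absent. Unlike surplus detector, these competitors belong to the sample, and changing seeds won't lower their expected number.

Nevertheless, guides with equal decoy counts differ severalfold in slowdown. The mechanism is unproven, but seed composition helps to rank them.

1. Read the first eight spacer bases beside the PAM, on the guide strand.
2. Favour five or more purines, then low GC. These seeds tend to suffer least.
3. Reject pyrimidine-rich seeds, especially uracil-rich ones, which tend to suffer most.
4. Run finalists in triplicate with and without archive-like DNA lacking the address, and subtract no-target controls.
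5. Adopt the guide that reaches half plateau soonest with background.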